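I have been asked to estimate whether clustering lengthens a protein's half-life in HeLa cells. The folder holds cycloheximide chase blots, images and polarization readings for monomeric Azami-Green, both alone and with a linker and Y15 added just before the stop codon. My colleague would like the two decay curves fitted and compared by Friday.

These curves reflect clustering only if the tags actually stacked into β-sheets, and Y15 can do that poorly at the very C-terminus. I could be comparing two unclustered proteins. Before fitting, I'll repeat the chase with Y15 moved to the N-terminus or followed by HA. Support for this fix is slim, so I'll run both beside the original at matched expression. Images won't settle it, since puncta seem to require cargo that oligomerizes. If anisotropy falls below the untagged value and the fusion pellets, I'll count even a diffuse sample as clustered.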